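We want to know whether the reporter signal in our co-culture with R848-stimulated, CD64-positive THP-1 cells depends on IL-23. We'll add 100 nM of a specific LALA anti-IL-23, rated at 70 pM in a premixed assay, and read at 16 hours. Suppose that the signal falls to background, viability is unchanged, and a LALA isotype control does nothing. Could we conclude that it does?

Best answer: You are taking a blocker rated by premixing into wells where its target is continually secreted beside the responders. That probably makes capture harder. Silenced antibodies need about ten times their soluble IC50 here, lacking the CD64 attachment that seems to keep wild type at baseline.

Such a shift could spoil a potency estimate or explain a failure to inhibit. But yours is a yes-or-no question, and weaker neutralization cannot create complete, specific suppression. With those controls, yes, the signal would depend on IL-23. Run the single dose as planned.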